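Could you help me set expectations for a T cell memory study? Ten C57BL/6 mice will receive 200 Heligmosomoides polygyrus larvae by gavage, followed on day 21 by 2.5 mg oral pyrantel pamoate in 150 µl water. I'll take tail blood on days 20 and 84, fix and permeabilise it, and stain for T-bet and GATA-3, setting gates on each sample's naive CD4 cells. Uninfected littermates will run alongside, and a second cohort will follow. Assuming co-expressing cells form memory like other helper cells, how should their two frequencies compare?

Consider what a co-expressing cell experiences. On day 20, adult worms are still supplying antigen, and recently activated cells are travelling through the blood with abundant transcription factors. After treatment, that stimulus fades. Most effectors die, while the survivors become quiescent and either recirculate or settle in tissues. By day 84 they have had nine weeks to contract.

Surviving worms could keep them stimulated and mimic stable memory. However, by day 21 the parasites have long since emerged from the gut wall into the lumen, where pyrantel acts, and 2.5 mg is roughly 100 to 125 mg/kg, a generous dose. Preserving the day 20 frequency across the group would take substantial treatment failure, which is unlikely. Faecal egg counts after dosing and a final worm count would identify an occasional exception.

A resting cell may also keep its programme while carrying less protein. This matters most for GATA-3, because the naive cells defining your gate express some themselves. Dim memory cells could therefore be missed, exaggerating the decline without reversing it. Comparing fluorescence intensities with the uninfected littermates will help you judge this. The short wait between bleeding and fixation should change little if samples stay cold, and nuclear staining needs no restimulation.

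I would expect a clearly lower frequency among CD4 cells on day 84 than on day 20, with a several-fold fall as a rough estimate, leaving a small population above the age-matched uninfected background. If these cells form memory like other helpers, their proportional decline should broadly resemble that of the GATA-3 single-positive cells in the same mice. That fall would be ordinary contraction and would not by itself indicate an unstable phenotype.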